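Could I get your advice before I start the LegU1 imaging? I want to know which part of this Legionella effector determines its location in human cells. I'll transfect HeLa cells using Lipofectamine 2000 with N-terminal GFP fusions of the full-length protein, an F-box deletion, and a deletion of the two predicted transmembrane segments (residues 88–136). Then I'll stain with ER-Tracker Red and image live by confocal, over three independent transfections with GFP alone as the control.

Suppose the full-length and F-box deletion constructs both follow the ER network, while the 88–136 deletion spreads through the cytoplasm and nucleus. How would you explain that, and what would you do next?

My first question is whether GFP could create this difference. An N-terminal tag can mask a cleavable signal peptide, but these predicted membrane segments are internal, well away from the tag. All three constructs carry the same GFP, which has no ER preference itself. To mislead me, it would have to confer ER binding only when residues 88–136 are present, which seems unlikely.

What might not cancel between constructs is stability. Removing 49 residues could encourage cleavage, and released GFP would look just like the diffuse mutant. That is not my leading explanation, since losing a membrane anchor predicts this pattern anyway, and an anti-GFP blot would settle it. Nuclear signal needs no special explanation, because a soluble fusion of roughly 40–45 kDa can enter passively.

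I would read the result as showing that residues 88–136 are required for ER localisation, most likely as a membrane anchor, while the F-box is dispensable. Next I would confirm that the fusions are intact, compare cells of similarly modest brightness, and test whether GFP fused to 88–136 with short flanks is sufficient for ER targeting. Fractionation with carbonate extraction would then help distinguish membrane insertion from peripheral binding.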